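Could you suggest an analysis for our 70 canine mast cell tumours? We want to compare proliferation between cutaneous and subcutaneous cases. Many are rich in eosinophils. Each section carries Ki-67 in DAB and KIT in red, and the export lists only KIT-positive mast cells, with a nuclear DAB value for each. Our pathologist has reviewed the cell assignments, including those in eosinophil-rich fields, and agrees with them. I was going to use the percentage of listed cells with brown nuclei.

Your percentage is the appropriate measure, and I would go ahead with it.

Eosinophils matter when software pools every nucleus in the section. They often take on a faint nonspecific brown and get counted as proliferating, which can push up both the percentage and the positive count per area. When they remain unstained, they dilute the percentage. Reporting only intensely stained nuclei per mm² is a partial remedy for the first problem when cell identity is unknown.

Your export contains only verified KIT-positive mast cells. Eosinophils therefore enter neither the numerator nor the denominator, however numerous they are. Demanding intense staining would simply lose real, paler tumour cells that are in cycle.

Here is the plan.

1. Use the same outlining rules in both groups, taking the whole tumour and omitting ulcerated surface, adnexa, large vessels and lymphoid aggregates.
2. Keep the cell assignment settings that your pathologist approved.
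3. Take the DAB value from the nuclear centre after colour separation, so that neighbouring red signal contributes as little as possible.
4. Choose a single cutoff that separates unlabelled nuclei from those with definite labelling, even if it is light. Do this blind to tumour location, and check that controls agree across staining runs.
5. For each tumour, compute 100 × Ki-67-positive mast cells / all listed mast cells.
6. Confirm the positive calls against hand counts in several fields from each group.
7. Compare the groups with one value per tumour, allowing for any dogs that contributed more than one. Plot the values and give the difference with a confidence interval.

The eosinophil-rich cases can stay in the main analysis. In the paper, describe the result as a whole-tumour mast cell labelling index, and avoid classifying it with cutoffs developed for manual hotspots.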